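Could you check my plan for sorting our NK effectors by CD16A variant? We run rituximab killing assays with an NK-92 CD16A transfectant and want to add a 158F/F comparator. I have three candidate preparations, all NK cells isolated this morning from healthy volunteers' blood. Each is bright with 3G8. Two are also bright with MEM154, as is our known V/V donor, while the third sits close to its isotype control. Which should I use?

Use the third preparation. Weak MEM154 staining can mislead on NK-92 transfectants, where even 158V may stain faintly, probably because the cells carry far less receptor than primary NK cells. The cells you stained are fresh primary NK cells with bright 3G8 signals, so that concern does not apply, and your V/V donor is an appropriate control. Read the panel as usual. The third volunteer types as F/F, and the other two carry at least one V allele. Go ahead and set up the killing assay with that comparator.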